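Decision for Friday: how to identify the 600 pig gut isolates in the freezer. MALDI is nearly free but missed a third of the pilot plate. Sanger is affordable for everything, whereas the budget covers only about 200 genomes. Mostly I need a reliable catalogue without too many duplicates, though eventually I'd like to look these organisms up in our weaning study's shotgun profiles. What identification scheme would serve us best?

I'd use MALDI to group all 600, Sanger to name the groups, and genomes for the representatives. Your pilot misses probably reflect poor library coverage of pig organisms, and good spectra can be clustered even without a name.

1. Rerun the pilot misses before Friday, using fresh, pure cultures, duplicate spots and 1 µl of 70% formic acid before the matrix. Good spectra without matches indicate library gaps, while poor spectra call for full tube extraction.

2. Run all 600 under consistent growth conditions and cluster the spectra, using replicate cultures to set the cutoff. Freeze a cell pellet at the same time to avoid reviving everything for DNA.

3. Sanger sequence near full-length 16S with 27F and 1492R for two or three isolates per cluster, plus all singletons and failures. Below about 98.7% identity to a type strain suggests a new species, although a higher match doesn't guarantee the same one.

4. Sequence about 160 genomes at 50-fold coverage or more, covering each apparent species before adding isolates from different pigs. Reserve 40 slots for failures, mixed clusters and taxa important at weaning.

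5. Check quality with CheckM2, classify with GTDB-Tk, and group with dRep at 95% ANI for species and about 99.9% for likely duplicates. Keep the spare stocks, since neither MALDI nor 16S reliably separates strains.

6. Link the genomes to the weaning study by running each isolate's reads through the same profiler and database release, which gives you the label it would carry in those profiles. Join on that label and keep the genome-based name alongside, since a marker-based tool such as MetaPhlAn can report an isolate under a different species bin from its best ANI match, making it look absent. For species the database lacks, map the study reads against your dereplicated genomes plus public pig gut MAGs.

If you can't export spectra or they cluster poorly, Sanger everything with one primer and choose genomes from those groups. That is also the better route if staff time is tighter than money. Either way, add your sequenced isolates to an in-house MALDI library so the next collection is easier to identify.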